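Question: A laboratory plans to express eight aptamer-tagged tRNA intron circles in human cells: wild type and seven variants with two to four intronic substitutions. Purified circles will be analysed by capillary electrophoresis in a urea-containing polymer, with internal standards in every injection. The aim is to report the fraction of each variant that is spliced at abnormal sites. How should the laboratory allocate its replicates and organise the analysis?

Model answer: Drift between injections is the obvious concern, and the internal standards allow it to be corrected.

A deeper difficulty is that the identity of a cyclic molecule is to be assigned from its travel time. Cyclic molecules may resist complete unfolding, allowing sequence to influence speed independently of length. Any resulting error is systematic, so replication cannot average it away.

Here a late peak would be scored as an overlong circle, and a split peak as two splice products. A correctly processed variant could be reported as wholly abnormal, with excellent precision.

On urea slab gels, a fly intron circle can be slowed by a few substitutions although its junction is unchanged, and one junction sequence can underlie a doublet. Differences in conformation or modification are probably involved. Whether human cell products behave likewise in a capillary is uncertain, but the possibility must be checked before peaks are classified.

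The laboratory should therefore spend its first samples on identification. For all eight constructs, it should reverse transcribe the RNA, amplify with divergent primers and align junction sequences to the corresponding precursor. Split peaks call for several clones, because a bulk read may miss a minority species. Biological replicates for estimating abnormal fractions should then concentrate on variants with confirmed boundary changes, using junction reads to distinguish the products. Variants whose junctions match wild type should be reported as having no detected change in splice sites, whatever their migration times.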